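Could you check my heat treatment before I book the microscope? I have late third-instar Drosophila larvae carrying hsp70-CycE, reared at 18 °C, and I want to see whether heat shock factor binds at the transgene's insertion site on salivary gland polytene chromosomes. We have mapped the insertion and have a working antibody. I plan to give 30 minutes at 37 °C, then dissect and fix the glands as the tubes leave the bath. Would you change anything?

Keep 37 °C. That temperature causes trouble when hsp70-CycE is meant to start S phase in all nuclei together. Entry becomes scattered, probably because cells resume general transcription unevenly, so a 35 °C pulse works better. Your glands are fixed as heating ends, which leaves no recovery period to vary.

Give the full 30 minutes, fix promptly, squash and stain. Use the native heat shock puffs as positive controls, and compare the insertion site with the same band in shocked larvae lacking the transgene and in unshocked carriers.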